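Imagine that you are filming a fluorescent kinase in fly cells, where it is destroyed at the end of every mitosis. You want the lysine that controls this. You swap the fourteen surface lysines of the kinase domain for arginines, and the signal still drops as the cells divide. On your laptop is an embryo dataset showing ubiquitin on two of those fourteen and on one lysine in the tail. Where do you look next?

You look at all three, including the two you think you have already tested. What you actually tested was fourteen changes at once. One could have protected the protein while the other thirteen took that protection away. Perhaps the fold suffers, or perhaps neighboring modifications change. We do not know the mechanism, or how common this is, but you can check your own protein directly.

Go back to wild type and make three single mutants and one triple. That choice of constructs matters more than any amount of extra filming.

Before asking what disappears, ask how much was there. Compare each reporter with wild type before destruction starts and in cells that normally retain it. A faint reporter slips out of view easily, and even a bright one can conceal a stabilizing change.

Then count the fraction of cells still glowing at the same stage, line by line. If the triple persists, separate your favorite site from the remaining pair. When only your favorite persists, and its localization is normal, you have mapped the effect.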